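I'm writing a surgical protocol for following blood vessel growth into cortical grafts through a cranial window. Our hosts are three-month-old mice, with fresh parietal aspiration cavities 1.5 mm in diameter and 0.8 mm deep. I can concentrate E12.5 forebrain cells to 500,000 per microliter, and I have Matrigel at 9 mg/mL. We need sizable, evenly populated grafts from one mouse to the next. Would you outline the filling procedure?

The choice that matters most is dilution, and I would begin with 20% Matrigel. That gives you 1.8 mg/mL, well under the textbook 3-4 mg/mL for a firm gel, but it should set with so many cells in an enclosed space. Resist adding more as insurance, because 1:2 and 1:3 mixes tend to fill inconsistently and leave gaps beside host tissue.

1. Combine 20 µL Matrigel with 80 µL medium on ice, and use enough of this to bring the pellet to your working density.
2. Irrigate until the bleeding ends, usually within 5-20 minutes.
3. Deliver π × radius² × depth, which is 1.41 µL for you. Top up by about 0.5 µL as fluid is absorbed.
4. Fit the window once the mix has gelled, which can take 10-30 minutes.

Support for this ratio is limited, and not every lab sees the same pattern. Before the main cohort, graft a few mice each at 1:3, 1:4 and 1:5. Around day fourteen, compare area, evenness and edge contact, and measure vessels against contralateral cortex. You may find 1:5 grafts smaller but more vascular, which matters for your question.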